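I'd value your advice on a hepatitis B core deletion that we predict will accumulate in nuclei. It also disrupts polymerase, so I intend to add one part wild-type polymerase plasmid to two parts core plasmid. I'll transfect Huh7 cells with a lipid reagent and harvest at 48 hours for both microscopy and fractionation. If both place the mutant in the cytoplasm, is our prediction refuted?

Both measurements would inherit the same large dose of a supplementary protein. Unnatural abundance can override normal sorting, and methods that err in one direction will still agree. In Dictyostelium amoebae, overexpression makes a fleeting centrosome protein seem permanent, while antibody staining can give the same false impression, possibly through cross-reaction.

Your two methods could be perfectly accurate about cells in which polymerase has shifted the answer. Supplied in excess, it tends to hold core in the cytoplasm, so you might abandon a correct prediction. How large that effect is remains uncertain.

Bring the polymerase-to-core mass ratio under 1:5, starting with 250 ng and 1,750 ng, and test the deletion without helper too. Run wild type alongside with equal DNA, the same harvest time and the same antibody, as it can be quite nuclear before it builds up. Check on a blot that the deletion expresses comparably. Count the result against your prediction only if the mutant is no more nuclear than wild type, both at low polymerase and with none added.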